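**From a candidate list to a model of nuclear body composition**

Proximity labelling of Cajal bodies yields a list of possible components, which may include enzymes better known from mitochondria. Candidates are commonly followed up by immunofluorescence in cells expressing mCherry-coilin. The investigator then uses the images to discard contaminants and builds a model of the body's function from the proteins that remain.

Every rejection assumes that the antibody could have seen its target inside the body. Crisp staining elsewhere does not establish this, and a real component may be lost from the model. Successful staining of coilin or mCherry demonstrates penetration, but leaves masking of the candidate unexamined.

Before discarding a candidate, supply bodies that visibly contain it. Construct a GFP fusion that preserves the epitopes and omits any mitochondrial import signal. Express it with and without mCherry-coilin, and process it alongside the test cells using the candidate's antibody and a far-red secondary. Choose bodies by GFP, including those in weakly expressing cells. In each channel, subtract background and divide body intensity by local nucleoplasmic intensity. Diffuse fusion should stain, and endogenous samples need their own exposure settings.

Record "no detectable enrichment" only when antibody and GFP agree within fusion-positive Cajal bodies. Otherwise keep the candidate as unresolved, and let no part of the model depend on its absence. The engineered fusion cannot itself establish membership. Such false negatives are sparsely documented, so check each antibody individually.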